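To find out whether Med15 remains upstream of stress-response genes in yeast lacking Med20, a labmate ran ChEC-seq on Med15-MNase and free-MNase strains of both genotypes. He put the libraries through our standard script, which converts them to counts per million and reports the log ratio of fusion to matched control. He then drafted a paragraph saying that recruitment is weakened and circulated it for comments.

ChEC-seq reads come from cuts made when calcium activates MNase. A tethered enzyme cuts near its binding sites, but any MNase also cuts exposed DNA, to a degree set by its abundance and the state of the chromatin. Losing Med20 could change both for the free enzyme, whose own promoter may respond to Mediator defects. Counts per million need not correct this. Twice the upstream control signal would cost a full log2 unit with Med15 still in place, so the draft's conclusion is premature.

He should first compare fusion and free-enzyme abundance across genotypes on a western and view the scaled control tracks together. If either has changed, the essential revision is to take the denominator from the fusion library itself. Transcription end sites suit this purpose because they are depleted of nucleosomes, are not expected to hold Mediator, and were digested in the same tube.

The script should collect two strand-aware sums per gene: U from the 500 bp preceding the transcription start, and T from 250 bp on either side of the transcription end. After scaling to counts per million and averaging replicates that match, it should report E = log2(U/T) and D = E(med20Δ) − E(wild type). He can then apply a Wilcoxon rank-sum test to the two genotypes' E values for his predefined stress genes. He should discard genes below the T count at which replicate ratios scatter, and see whether the answer survives dropping end windows that overlap a neighbor's bound upstream region.

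Free MNase belongs in an adjacent panel, scored identically and never subtracted or used as a divisor. A convincing loss requires wild-type Med15 to start clearly above a low control and to fall while that control stays about level.

The revised text should claim only relative enrichment for the gene set. Binding at gene ends, or a selective change in their accessibility, would invalidate the ratio. Subtle losses can escape it, and reduced Med15-MNase abundance would cloud any decline. Because it has not been benchmarked against other normalizations, he should confirm the finding by ChIP or by rapid Med20 depletion that preserves fusion levels.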